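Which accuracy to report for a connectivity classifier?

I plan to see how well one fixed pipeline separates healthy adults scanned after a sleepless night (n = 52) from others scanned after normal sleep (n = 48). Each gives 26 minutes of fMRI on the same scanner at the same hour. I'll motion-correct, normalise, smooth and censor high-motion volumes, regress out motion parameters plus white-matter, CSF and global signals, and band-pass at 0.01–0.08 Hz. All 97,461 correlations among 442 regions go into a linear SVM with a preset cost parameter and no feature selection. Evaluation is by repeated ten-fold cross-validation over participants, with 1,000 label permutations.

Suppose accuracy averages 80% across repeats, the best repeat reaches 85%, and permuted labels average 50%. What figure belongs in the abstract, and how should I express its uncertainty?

Report 80%, the mean across repeats, with an approximate 95% interval of 71–87% and the permutation p-value.

The repeats use the same people and differ only in how they are assigned to folds. The 85% is therefore just the luckiest partition, and quoting it would overstate performance. Because your pipeline and cost parameter are fixed, and each participant is tested by a model trained on other people, the mean is a fair estimate.

Most of the uncertainty comes from having 100 participants. A rough binomial calculation gives a standard error of √(0.8 × 0.2/100), or four percentage points, and the interval above is the corresponding Wilson interval. Label it approximate, since overlapping training sets make the predictions dependent and the true uncertainty can be somewhat larger. Don't build an interval from the spread across repeats, which only measures sensitivity to the split.

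For significance, run the same cross-validation on each permutation and calculate p = (b + 1)/1,001, where b is the number of permutations that match or exceed your mean accuracy. If none does, p is about 0.001. The permuted average of 50% is what you would expect with nearly balanced groups.

You might wonder about global signal regression, since it shifts correlations throughout the brain. It would bias the accuracy estimate if you had chosen it because it scored best, or if it passed label information into the test data. Here it is specified in advance and applied within each scan without labels. Your question is how well this particular pipeline performs, so the figure stands.

The abstract could read: "A linear SVM distinguished sleep-deprived from rested participants with a mean accuracy of 80% (repeated ten-fold cross-validation; approximate 95% CI 71–87%; permutation p = [value])."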